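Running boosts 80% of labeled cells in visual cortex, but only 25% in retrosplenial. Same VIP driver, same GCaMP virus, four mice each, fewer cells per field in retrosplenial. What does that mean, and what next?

My best bet is a real regional difference, since running drives VIP cells especially strongly in visual cortex. However, fewer cells per field could mean weaker expression or poorer imaging near the midline sinus, both of which hide responses.

- Start by matching cells for signal-to-noise and depth, and sessions for running speed. Compare modulation sizes per mouse, since percentages depend on your threshold. A gap that vanishes suggests detection or sampling.
- Compare running in darkness, because visual input can change the modulation.
- Stain for VIP and GFP to check coverage and specificity. Compare the labeled cells' layers too, since sparser labeling can mean a different mix of cell types, though this is less likely with a knock-in driver. If coverage is poor, adjust the injections or use a reporter line.

If the gap survives, image both areas in the same mice with pupil tracking and air puffs, to test whether retrosplenial VIP cells respond less to arousal generally.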